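Two substances that agree in the one property being measured are recorded as one, usually under the more familiar name. Beer from fungus-infected barley, for example, contains a compound with exactly the mass of coumaroylserotonin, a known plant product. An oxygen sits elsewhere in the molecule, however, and comparing its fragments and retention time with a standard exposes the difference.

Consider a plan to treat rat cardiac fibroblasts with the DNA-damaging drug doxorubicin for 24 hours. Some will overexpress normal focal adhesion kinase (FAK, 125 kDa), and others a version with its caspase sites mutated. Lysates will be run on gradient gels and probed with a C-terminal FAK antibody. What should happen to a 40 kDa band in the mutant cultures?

Predicting a weaker band assumes that size and one shared feature identify a molecule, although close relatives often have both. Here, gel position corresponds to mass, the caspase fragment to coumaroylserotonin, and FAK-related non-kinase (FRNK) to the isomer. FRNK is a separately made 40 kDa protein matching FAK's C-terminus. If it is induced, both cultures will show the band, and the investigator may wrongly infer another cleavage site.

In mouse fibroblasts, etoposide induces FRNK transcription while FAK is lost independently, imitating cleavage even alongside active caspases. Only some cell lines respond this way, so for these rat cells it remains a suspicion.

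Settle it before building the mutant. Because the shared sequence is identical, examine origin instead of composition. Disrupt an upstream FAK exon, sparing the internal transcription unit, confirm that FAK is absent, and add doxorubicin. Run RT-PCR for FRNK's unique noncoding first exon too. If FRNK is responsible, that transcript should rise and the band should still appear.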